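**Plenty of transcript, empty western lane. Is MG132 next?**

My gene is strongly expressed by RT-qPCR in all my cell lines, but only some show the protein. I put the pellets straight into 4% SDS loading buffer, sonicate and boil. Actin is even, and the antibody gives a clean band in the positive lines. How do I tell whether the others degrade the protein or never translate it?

Spend one blot on extraction first. Boiling in SDS can leave a protein underrepresented, so weak expressers appear negative despite perfect actin. RGC-32 behaves this way in B cells, where added salt brings out missing bands and strengthens existing ones. That is qualitative evidence for one protein, so check yours.

Remake your buffer with **300 mM NaCl**, substituting 0.6 mL of 5 M stock for water per 10 mL. Don't use KCl, which precipitates SDS. Take twin pellets from each line, including a positive, and give one the old buffer and one the new. Match volumes, sonication and heating, then run equal cell equivalents side by side. Salt can warp lanes, so measure entire unsaturated bands against actin.

If salt repeatedly helps, switch every sample over and check that knockdown reduces the band. If it doesn't, keep your buffer and report "undetectable under the conditions tested."

MG132 comes afterward, if protein still looks low for the mRNA. Done now, it could cause real accumulation that stays below your detection limit.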